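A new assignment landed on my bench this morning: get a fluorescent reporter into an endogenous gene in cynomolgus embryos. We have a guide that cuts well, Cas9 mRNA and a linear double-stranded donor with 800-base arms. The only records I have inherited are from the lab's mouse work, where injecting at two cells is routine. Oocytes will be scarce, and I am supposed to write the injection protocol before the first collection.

The decision that matters most is the stage, and I should choose the zygote. The mouse 2-cell advantage does not appear to carry over to cynomolgus embryos. I should expect far fewer positives at two cells and fewer still at four, despite the approach of genome activation. Nobody has established why.

I will start looking for two pronuclei about six hours after sperm injection, then deliver 1–3 pl once they show. The mix needs Cas9 mRNA and donor at 100 ng/µl each, with sgRNA at 50 ng/µl.

For extra yield, I will hold back the competing microhomology repair pathway using CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl apiece. Half of every collection gets control guides, for three rounds or more. My readouts are POLQ by quantitative RT-PCR, positive blastocysts per injected embryo, and the sequence of both junctions.

The evidence on stage is narrow, so I would reconsider if later injection ever beat zygotes injected alongside it.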